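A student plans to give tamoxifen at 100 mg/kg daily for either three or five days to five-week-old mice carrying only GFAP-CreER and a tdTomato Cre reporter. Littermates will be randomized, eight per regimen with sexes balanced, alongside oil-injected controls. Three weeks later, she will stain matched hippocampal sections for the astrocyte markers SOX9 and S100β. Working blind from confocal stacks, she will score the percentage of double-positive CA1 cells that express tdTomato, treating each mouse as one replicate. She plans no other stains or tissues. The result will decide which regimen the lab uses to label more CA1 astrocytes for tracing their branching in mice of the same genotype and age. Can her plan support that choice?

The decision requires an estimate of the fraction of CA1 astrocytes labelled under each regimen, so the first consideration is whether the denominator is trustworthy. S100β also marks some oligodendrocyte-lineage cells, but requiring SOX9 largely excludes them. Neither marker depends on recombination, so labelled and unlabelled astrocytes can both be counted.

The driver raises a separate issue, because GFAP-CreER is also active in neural stem cells. In the hippocampus, however, these cells and their neuronal progeny reside in the dentate gyrus, and granule cell axons end before CA1. Any stray labelled neuron would also fail the marker criteria. Recombination in other tissues cannot enter the score, and the mice carry no floxed functional gene through which it could affect the brain. Additional stains or tissues would therefore not alter the choice.

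Tamoxifen-independent recombination could inflate labelling, but the oil controls measure it. Timing could matter if the reporter were still accumulating, yet three weeks allows ample time for drug clearance and tdTomato expression, making a two-day offset minor. The longer course might itself raise GFAP promoter activity, but any resulting labelling would be part of that regimen's real yield in mice of the same genotype and age.

Precision depends on variation between animals, which is not yet known. Eight mice per group gives about 80% power to detect a difference of 1.5 standard deviations, or 12 percentage points if the standard deviation were eight. A small advantage could be missed, but choosing the slightly less efficient regimen would then cost little.

Finally, denser labelling could make neighbouring cells harder to separate during tracing. CA1 astrocytes occupy largely separate territories, so ambiguity should mainly affect fine processes at their borders, while major branches can be followed from the soma. The stated goal is also to label more cells, which is exactly what the score measures.

The randomized, blinded comparison can therefore support the choice of regimen, and she should proceed as planned.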